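When mouse pups receive tamoxifen through one injection to the nursing dam, the same dose does not give the same CreERT2 deletion at every age. For Pkd1 in kidney, measured deletion falls from roughly 20–30% of floxed alleles with induction on postnatal day 1 or 2 to under 10% on days 3–5 and about 1%, within assay noise, on days 8–10. Be alert whenever you move or compare induction days. Assuming equal deletion can leave you with barely any knockout, or lead you to credit a milder phenotype to developmental stage when deletion also fell. Cre activity or access to the locus possibly changes with age, although older pups might simply receive less drug.

1. For substantial kidney deletion, induce on day 1 or 2 and adjust the dose there. On day 1, deletion rises steeply between maternal doses of 75 and 100 mg/kg, with little further gain at 250 mg/kg. Early induction also changes where cysts form, even at similar overall deletion.

2. Before choosing a later day, give your regimen on day 2 and each intended day, in separate litters. Measure the target locus in your tissue, since a Rosa26 reporter may not track it. Use about three pups per group from different litters, uninduced controls and one harvest age.

3. Duplex droplet digital PCR is workable, with amplicons inside and outside the floxed region and 100 ng DNA per 25 µL. Use Cre-positive flox/+ littermates if a null allele distorts copy counts. In these heterozygotes, percent deletion is 200 × (1 − R/R0), where R is the inside/outside ratio and R0 is its wild-type value.

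4. Confirm with a calibrated assay for the recombined junction at every induction age. Excised DNA can persist for months as circles, which the inside amplicon counts as undeleted. Ratio-based estimates and upper bounds, including the figures above, can therefore be too low, by an amount that could vary with induction age and harvest time.

5. For induction after the first week, design the assay for 1% deletion or less. In heterozygotes, 1% shifts the ratio by only 0.005. Try junction counting first, merging wells to reach at least 100 positives for about 10% counting error. Set the detection limit from undeleted controls.

The decline is established for one allele and Cre line in kidney, after a single 250 mg/kg maternal injection. Liver cyst formation does not noticeably decline with induction between days 5 and 10. For other organs, genes, Cre lines or dosing schemes, run the same check. If deletion is adequate and comparable across ages, proceed. If it falls, induce earlier or adjust dosing, and remeasure before attributing a milder phenotype to developmental stage.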